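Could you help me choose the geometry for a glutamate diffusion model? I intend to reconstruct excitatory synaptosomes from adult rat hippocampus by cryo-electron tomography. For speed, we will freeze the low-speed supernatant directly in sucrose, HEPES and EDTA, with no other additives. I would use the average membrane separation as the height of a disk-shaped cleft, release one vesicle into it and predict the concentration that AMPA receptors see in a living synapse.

The height deserves most of your attention. Once glutamate has spread across a thin cleft, its concentration scales inversely with that height, so a cleft 30% too tall gives concentrations nearly a quarter too low.

Your isolation yields two kinds of terminal. Most retain an open piece of postsynaptic membrane and have clefts near 40 nm, about 30% above intact synapses cultured from newborn rats. The others have a sealed postsynaptic compartment and sit close to the cultured width. An overall average would mainly describe the open kind. How far those exceed intact adult tissue is still unknown, so dividing by 1.3 will not give you a trustworthy height.

Here is how I would proceed.

1. Follow each postsynaptic membrane through the volume and assign it to the open or sealed group before taking distances. Do not select by the postsynaptic density, whose clusters are similarly wide in both.
2. Budget for around fifty terminals per preparation, which should yield about ten sealed ones. Try for three preparations in an unchanged buffer.
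3. Measure ten or so from each group per preparation, always between the same landmarks. The membrane surfaces facing the cleft suit a diffusion model.
4. Compare the group means within each preparation. If the open group is repeatedly several nanometers wider, drop it as a source of physiological height. If they coincide, you have no grounds for assuming the 30% excess.
5. Apply the same measurement to intact synapses, as close to adult hippocampus as you can obtain. This can expose a shift common to both isolated groups.

Build the main model on the sealed height if it agrees with the intact one, and on the intact height if it does not. Run the open geometry as a separately labeled sensitivity test.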